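Anyone mapping short sequencing reads would suppose that a duplicated gene gives extra reads along its entire length. If only the exons gain coverage, the copy must lack introns. But introns can mutate until the alignment software no longer recognises them, and it takes long reads to show that they are still there.

Neuroanatomists meet something similar in flies. A vesicle marker lights up some branches of a neuron and leaves others dark, yet electron microscopy finds output synapses on the dark ones. It probably tracks mainly one class of vesicle. In each field, success on the familiar form lends false authority to a blank. Let's carry that into the greenhouse.

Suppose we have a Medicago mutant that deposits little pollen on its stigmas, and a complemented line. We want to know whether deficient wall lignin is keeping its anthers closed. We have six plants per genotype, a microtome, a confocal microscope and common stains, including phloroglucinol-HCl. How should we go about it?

The tempting shortcut is to let one colour reaction speak for a polymer of variable makeup. Change the makeup, and the colour may go while the polymer stays. Phloroglucinol needs mainly coniferaldehyde residues, much as the aligner needs matching sequence and the marker its favoured vesicles. It could make lignin look far scarcer than it is, and we'd blame the wall.

In Arabidopsis, anthers with almost no stain can have ordinary lignin autofluorescence and open on time. They shed poorly because their pollen aborts. With just one mutant behind that statement, we can only suspect it in Medicago.

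So begin with the anthers' behaviour. Cut toluidine blue sections spanning the stage when wild type opens. Put intact anthers in Alexander stain, which turns filled grains purple and empty walls green. Then compare wall autofluorescence at 405 nm excitation with fixed settings. However pale the mutant, and however complete the rescue, propose impaired dehiscence only if its anthers remain closed, or open late, with pollen in them.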